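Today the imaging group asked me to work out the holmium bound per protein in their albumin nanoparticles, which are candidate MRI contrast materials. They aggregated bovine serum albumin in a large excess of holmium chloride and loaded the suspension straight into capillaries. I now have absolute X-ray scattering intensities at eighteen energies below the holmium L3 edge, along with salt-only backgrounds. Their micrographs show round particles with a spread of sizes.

These particles never left their salt bath, so they may have accumulated unbound holmium that background subtraction will miss. If I treat them as uniform protein–metal spheres, albumin gets credit for everything, possibly an order of magnitude too much. I need three intermixed components: albumin·Hoₓ, HoCl₃ and water.

For complex and salt, I'll calculate nᵢ = φᵢdᵢN_A/Mᵢ from separate volume fractions, densities and formula masses. Total holmium is then h = xn₁ + n₂. Their electron counts give the contrast, Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water.

After subtracting backgrounds, I'll split the data using I = I_S + 2f′I_C + (f′² + f″²)I_R and match all three terms at once to Δρ²P, ΔρhP and h²P. P is the absolute-scale scattering factor for lognormal spheres. The group gets x, because h/n₁ includes salt.

I expect bound metal and salt to trade off, so I'll refit at fixed x values and show how plausible parameter limits shape chi-squared. I'm also borrowing a lightly tested peptide model. Washed, redispersed pellets should go for ICP-OES and ultraviolet protein measurement, and that ratio wins if my fit is ambiguous.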